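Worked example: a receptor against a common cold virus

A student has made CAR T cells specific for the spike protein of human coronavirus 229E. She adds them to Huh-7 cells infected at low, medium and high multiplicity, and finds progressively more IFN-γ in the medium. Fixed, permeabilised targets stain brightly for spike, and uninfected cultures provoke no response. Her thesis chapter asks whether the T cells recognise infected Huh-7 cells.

Neither observation answers the question. Spike covers the virions that these cultures release, so increasing multiplicity supplies more of a second possible stimulus. Permeabilised staining, meanwhile, includes internal protein that no CAR can reach.

Whether particles activate this particular receptor has to be tested. Omit the Huh-7 cells and culture 50,000 T cells for 24 hours with medium or purified virions at 0.5–8 infectious units per cell. Include non-transduced cells, an irrelevant CAR and an anti-CD3/CD28 positive control. A virus response unique to the spike CAR shows that particles suffice. Measure genomes in infected-culture medium by RT-qPCR at each multiplicity. If equivalent amounts of purified virus elicit similar IFN-γ, virions could explain the original result. The responses may not sum, so subtraction cannot isolate a cellular share.

Evidence for cell recognition must come from the targets. Stain them unpermeabilised, choose a time when spike is on the surface, and demonstrate lysis beyond that caused by control T cells. Until virion activation is excluded, the chapter should ascribe the IFN-γ to spike on cells, virions or both.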